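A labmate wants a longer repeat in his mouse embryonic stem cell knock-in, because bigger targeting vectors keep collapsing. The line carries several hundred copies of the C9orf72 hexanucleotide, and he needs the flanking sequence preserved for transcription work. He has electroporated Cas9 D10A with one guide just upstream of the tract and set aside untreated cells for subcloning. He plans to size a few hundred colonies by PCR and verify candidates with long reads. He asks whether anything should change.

He can go ahead as planned. A nickase is a poor starting choice at the FXN and TCF4 triplet repeats, where nicks have yielded no detectable expansions and an adjacent wild-type Cas9 break is preferred. His repeat is the C9orf72 hexanucleotide. There, nicking does produce expansions, which outnumber contractions severalfold, while a full cut often causes contractions and deletions. D10A therefore suits both his repeat and his need for intact flanks. Outcomes vary between labs, so he should check his first plate against the untreated subclones before screening the rest.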